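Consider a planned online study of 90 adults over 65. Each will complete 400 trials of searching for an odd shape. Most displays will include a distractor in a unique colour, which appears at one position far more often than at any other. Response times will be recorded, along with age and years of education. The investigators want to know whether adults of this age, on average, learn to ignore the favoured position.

For each participant, subtract mean response time with the distractor at the frequent position from mean response time with it at the rare positions. A positive difference indicates suppression.

This score causes trouble when it is used to tell people apart. In an online session of this length it ranks individuals unreliably, especially once outliers are removed, and it overlaps with capture, the slowing caused by a rare-position distractor relative to none. Correlating it with years of education would therefore call for reliability estimates with and without outliers and, if those were adequate, an adjustment for capture measured on separate trials.

These investigators, however, are asking about the average. Learned suppression is robust at the group level, and a mean can be estimated well even when the ordering of the people behind it is unstable. The noise in individual scores is already reflected in the standard error, so the plain difference needs no adjustment.

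Test the 90 differences against zero with a one-sample t test, and report their mean and 95% confidence interval. If the interval lies above zero, conclude that the group learned to suppress the position.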